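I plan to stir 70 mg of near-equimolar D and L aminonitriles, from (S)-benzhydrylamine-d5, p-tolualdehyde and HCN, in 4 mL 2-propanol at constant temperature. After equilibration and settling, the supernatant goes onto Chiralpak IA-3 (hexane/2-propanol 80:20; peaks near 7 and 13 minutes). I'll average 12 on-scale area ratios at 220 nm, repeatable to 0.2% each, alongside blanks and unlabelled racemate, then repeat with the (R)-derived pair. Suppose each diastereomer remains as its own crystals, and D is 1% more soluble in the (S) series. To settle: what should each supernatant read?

With both crystal phases present at equilibrium, each diastereomer saturates the solution at its own solubility. The supernatant ratio therefore reflects the solubility ratio, regardless of a slight imbalance in the solid charged. The (S) series should give D/L = 1.01. Its D compound is the mirror image of the L compound in the (R) series, and mirror images are equally soluble in 2-propanol, so the (R) series should give the reciprocal.

A 1% difference is small enough to make one wonder whether the peak measurement could create or hide it. Random error is too small for that. With 0.2% repeatability per ratio, the mean of 12 has a standard error of about 0.06%, making the expected shift roughly 17 standard errors.

Systematic error would not average away, and the broader 13-minute peak could integrate slightly differently from the 7-minute peak. However, the peaks are well separated and on scale, the blanks reveal background interference, and the unlabelled racemate shows what a true 1:1 mixture reads. Deuteration of one ring or the other should make a negligible difference to absorbance at 220 nm. A fixed integration bias would also push both series the same way, whereas the solubility difference reverses. For example, a 0.3% bias towards D would give about 1.013 and 0.993, with the racemate at 1.003, leaving the separation intact.

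The straightforward prediction holds. Relative to the racemate, the (S)-derived supernatant should read D/L = 1.010, or about 50.25% D and 49.75% L. The (R)-derived supernatant should read D/L = 0.990, or about 49.75% D and 50.25% L. These are excesses of about 0.5% in opposite directions, comfortably within the resolving power of the planned measurements.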